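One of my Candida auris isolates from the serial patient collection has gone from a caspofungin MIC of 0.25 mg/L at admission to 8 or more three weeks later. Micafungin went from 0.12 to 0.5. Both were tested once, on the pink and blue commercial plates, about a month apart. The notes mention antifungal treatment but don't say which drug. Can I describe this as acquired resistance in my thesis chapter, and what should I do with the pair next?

Not yet. I'd write "an unconfirmed rise in caspofungin MIC." On YeastOne plates, inhibited wild-type C. auris can turn the whole caspofungin row pink, just as mutants do. Your micafungin shift is only two dilutions, but above 0.25 mg/L is a provisional flag for an FKS1 mutation, which the tentative CDC breakpoint of 4 mg/L can miss.

- Retest both isolates together in triplicate from pure cultures, with anidulafungin and QC strains, ideally alongside reference microdilution. Read at 24 hours, ignoring paradoxical pink wells above the endpoint. If caspofungin is all pink, inspect the buttons and record the lowest concentration with about 50% less growth than the control, noting this off-label endpoint. Read the other drugs by color.
- Sequence the FKS1 hot spots in both, particularly S639, even if caspofungin now reads low. Whole genome sequencing would also test relatedness.
- Get the drug and dates from pharmacy records, and freeze both isolates now.

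A reproducible rise with a new FKS1 mutation in the same strain would justify "acquired resistance." If the patient is still being treated, tell the clinical team now.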